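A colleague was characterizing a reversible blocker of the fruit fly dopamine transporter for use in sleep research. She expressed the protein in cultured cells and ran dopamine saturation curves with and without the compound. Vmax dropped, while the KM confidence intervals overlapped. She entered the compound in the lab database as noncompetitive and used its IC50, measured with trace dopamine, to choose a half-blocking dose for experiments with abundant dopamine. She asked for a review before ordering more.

The dose needs one more experiment. Inhibited uptake gives a weak signal, so overlapping KM intervals can conceal a real decrease. If dopamine drives the transporter into an inward-facing state that the blocker prefers, IC50 could be roughly threefold lower with abundant dopamine, and her dose would block well over half of uptake.

She should run full inhibition curves side by side with dopamine at KM/20, KM and 5 × KM, keeping uptake linear and preincubation identical to her saturation assay. She should then divide the IC50 at the lowest concentration by that at the highest and calculate a confidence interval. A ratio tightly around 1 supports her entry. About 0.2 indicates competitive inhibition, about 20 indicates uncompetitive inhibition, and intermediate values suggest mixed binding. The dose should come from a curve near her working dopamine concentration.

The threefold figure rests on thin evidence from another transporter, and these curves will show whether it applies. Meanwhile, the entry should read "apparently noncompetitive; IC50 may fall severalfold at high substrate."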